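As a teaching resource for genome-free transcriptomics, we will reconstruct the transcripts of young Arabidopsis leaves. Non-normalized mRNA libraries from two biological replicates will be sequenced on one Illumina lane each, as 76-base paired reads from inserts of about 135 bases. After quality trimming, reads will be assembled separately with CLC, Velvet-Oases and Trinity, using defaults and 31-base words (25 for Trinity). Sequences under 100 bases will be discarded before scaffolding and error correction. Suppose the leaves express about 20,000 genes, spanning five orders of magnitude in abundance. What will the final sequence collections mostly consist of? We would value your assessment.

These assemblers link overlapping words from reads, and a sequence ends wherever coverage fails or a branch cannot be resolved. Without normalization, abundant transcripts take most reads, leaving thousands of scarce ones with gaps. The 76-base mates overlap on a 135-base insert, so pairing offers little reach for scaffolding.

Shared sequence could also join different genes into chimeras. That generally needs an exact match about a word long, which most unrelated genes lack and diverged relatives have only occasionally. Recent duplicates and overlapping transcripts will produce some false joins, but these should remain a minority, whereas low coverage affects much of the transcriptome.

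The collections will therefore consist mostly of genuine but partial transcripts, roughly tens of thousands per assembly, many only a few hundred bases long. Moderately and highly expressed genes will supply most full-length sequences, scarce transcripts will appear as several fragments, and the rarest will be missing. Oases and Trinity will tend to report more redundant variants than CLC. Students should expect sequence counts to exceed the number of genes recovered.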